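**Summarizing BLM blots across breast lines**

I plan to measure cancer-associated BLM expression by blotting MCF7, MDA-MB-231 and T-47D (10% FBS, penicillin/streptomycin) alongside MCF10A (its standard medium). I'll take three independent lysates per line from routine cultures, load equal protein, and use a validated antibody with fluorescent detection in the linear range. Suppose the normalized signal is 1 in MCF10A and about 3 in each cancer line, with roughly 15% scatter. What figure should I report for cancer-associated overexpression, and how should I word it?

Report about threefold. You could write: "BLM protein was approximately threefold higher in each of three breast cancer lines (MCF7, MDA-MB-231 and T-47D) than in non-tumorigenic MCF10A cells under routine culture conditions (three independent lysates per line)." Show the individual values with each line's mean and standard deviation, and list the media in the methods.

BLM rises in S phase, so it is natural to ask whether the cancer cultures simply contain more replicating cells. To explain the whole difference, they would need at least roughly three times the replicating fraction of MCF10A. But MCF10A in its standard medium, with EGF and insulin, doubles in roughly a day, as fast as these cancer lines or faster. It would have to be arrested by confluence or starvation to open such a gap, and routinely growing cultures are neither.

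Scatter of 15% in each measurement gives roughly 20% on a single ratio, which is small beside a threefold difference but makes "approximately threefold" the right level of precision.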